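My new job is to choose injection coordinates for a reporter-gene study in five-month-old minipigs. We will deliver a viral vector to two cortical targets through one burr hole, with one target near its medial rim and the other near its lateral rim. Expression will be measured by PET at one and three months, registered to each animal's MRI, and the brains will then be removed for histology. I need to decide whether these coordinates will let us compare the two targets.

The age, the interval and that lateral target make me pause. When young minipigs are reopened for optical imaging after 1–3.5 months, lateral injection sites are found under bone while medial ones remain visible. The observations are limited, but if I needed to see fluorescence through the hole, I would move toward the midline and be ready to uncover a hidden site.

Here, though, nothing is viewed through the hole. PET detects photons that pass through the skull, and the histology is done on the removed brain. Bone over the lateral target would hide it from neither, whatever causes the covering. Moving that injection inward would only take it away from the cortex we want to study.

I will therefore choose both coordinates from the anatomy, avoiding the sagittal sinus and cortical vessels as always. I will draw regions on each session's MRI and apply the usual attenuation correction. Weak uptake will get the normal checks of delivery, tracer and resolution, with histology to confirm it, and will give me no reason to enlarge the opening.

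I am keeping both targets where they are.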